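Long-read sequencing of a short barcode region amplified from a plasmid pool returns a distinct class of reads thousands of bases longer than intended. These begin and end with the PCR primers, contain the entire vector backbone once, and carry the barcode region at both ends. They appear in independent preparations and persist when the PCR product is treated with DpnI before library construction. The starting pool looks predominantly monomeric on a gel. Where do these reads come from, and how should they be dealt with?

These are most likely PCR products made by copying right around the circular plasmid. With enough extension time, closely spaced inward-facing primers can give both the short amplicon and a product one whole plasmid longer, with the barcode at both ends. The short product does not necessarily outcompete it, at least with PrimeSTAR GXL, though exactly how the long one forms is uncertain. Surviving DpnI fits synthesis during PCR.

The other candidate is a small population of plasmid dimers, easily missed on a gel, in which the primers span two barcode copies. To distinguish them, amplify gel-purified supercoiled monomer alongside the original pool. Persistence of the long product points to copying around the circle.

For either cause, cut the backbone before PCR with an enzyme that cannot cut the barcodes, ideally on both sides of the amplicon. Shorten extension to about 5 to 15 seconds with a fast polymerase and use the fewest cycles that give enough product, often 12 to 18. Keep enough template to represent the pool, remembering that 1 ng of a 5 kb plasmid is nearly 200 million molecules. If long products remain, gel-purify the short band.

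Your existing data should be usable after filtering by length and removing backbone-containing reads. Report the fraction removed, and check that it is not concentrated in particular barcodes. Avoid splitting these reads and counting both ends, since that can count one template twice.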